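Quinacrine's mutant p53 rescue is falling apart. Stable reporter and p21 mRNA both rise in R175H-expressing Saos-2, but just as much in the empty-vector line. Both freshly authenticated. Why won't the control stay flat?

Most likely the control is right, and quinacrine is inducing both readouts independently of p53. Saos-2 is p53-null, so an equal rise with empty vector gives you no evidence of R175H rescue. Quinacrine intercalates DNA, and intercalators that destabilize nucleosomes can switch on both integrated reporters and endogenous targets without p53, so your two readouts don't confirm each other. This may not hold for every drug or line, so check by blotting chromatin pellets for histone loss or gain of the histone chaperone subunit SSRP1. Compare with CBL0137, which evicts histones, and etoposide, which damages DNA without evicting them.

The next candidates are lysosomal stress, which can induce p21, and p73, which can act through the same response elements as p53. If your reporter is GFP, quinacrine's own fluorescence could also contribute, though it wouldn't explain the mRNA. Treated cells without the reporter will settle that.

I'd run both lines at about 0.5 to 10 µM in twofold steps for 8 and 24 hours, with viability, comparing the reporter with an integrated version carrying mutated p53 sites. If both reporters rise, the effect is nonspecific. If only the intact one does, knock down p73. Include transient wild-type p53 as a positive control, measure MDM2 and PUMA, and check raw reference gene Cts and any reporter normalizer, since a falling denominator can mimic induction.

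If some dose gives an R175H-specific response, follow it with PAb1620 versus PAb240 immunoprecipitation and p53 ChIP at CDKN1A. If the curves overlap, drop the rescue claim. Arsenic trioxide or ZMC1 would be a useful comparator to show that your system can detect R175H rescue.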